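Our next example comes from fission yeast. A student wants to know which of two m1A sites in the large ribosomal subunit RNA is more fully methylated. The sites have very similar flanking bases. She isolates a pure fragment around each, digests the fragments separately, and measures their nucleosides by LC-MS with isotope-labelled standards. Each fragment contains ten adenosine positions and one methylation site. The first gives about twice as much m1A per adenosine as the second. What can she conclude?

Remember when such a comparison goes wrong. If we count reverse transcription stops and mismatches, the enzyme can read silently through m1A more often at one site, however alike the flanks are. A weaker signal then cannot establish lower methylation.

But she measured the nucleosides themselves, one site at a time, and nothing was copied. So we proceed as usual, multiplying each m1A/A ratio by ten to obtain occupancy. A twofold gap comfortably exceeds the roughly 10% measurement error. The first site is about twice as methylated.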